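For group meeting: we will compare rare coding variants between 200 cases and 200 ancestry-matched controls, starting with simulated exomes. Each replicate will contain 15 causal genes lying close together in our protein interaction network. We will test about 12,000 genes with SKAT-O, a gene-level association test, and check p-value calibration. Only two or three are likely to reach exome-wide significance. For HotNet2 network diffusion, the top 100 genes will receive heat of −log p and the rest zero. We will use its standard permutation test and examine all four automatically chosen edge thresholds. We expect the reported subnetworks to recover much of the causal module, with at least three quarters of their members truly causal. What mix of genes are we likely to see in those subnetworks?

To reach three quarters purity, enough causal genes must enter your top 100, and HotNet2 must join them while leaving the others out. Your simulation guarantees that they are close together, and the calibration check addresses inflation. Neither guarantees that separation.

Even with perfect calibration, at least 85 heated genes will be non-causal. Among 12,000 tests, the cutoff will be near p = 0.008, so chance hits will carry heats of about 2 to 4 on a base-ten scale, against 5.4 or more for your two or three significant genes. The other causal genes will mostly resemble those chance hits or miss the list.

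Could diffusion recover the missing ones? HotNet2 reports strongly connected components, so each member must send heat as well as receive it. A gene with zero heat sends none. Unheated neighbours therefore cannot swell the subnetworks, but unheated causal genes cannot be recovered either.

That leaves the automatic thresholds to exclude the noise. They are chosen to limit component size in permuted data, conventionally to about 5, 10, 15 and 20 genes. With only 100 eligible genes, they must fall low enough to link sizeable groups by chance. Those same thresholds should attach false hits to your causal core and create wholly false components. If eight causal genes cluster, just three passengers take you below three quarters. The permutation test will not remove them, because it assesses the number of components of a given minimum size, not their individual members.

I would expect a partial causal core mixed with chance hits from the top 100, with non-causal genes probably the majority overall, especially at the looser thresholds. The strictest may give a small, cleaner core. Run the simulation as a measurement of precision and recall at each threshold, and drop the expectation that three quarters of members will be causal.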